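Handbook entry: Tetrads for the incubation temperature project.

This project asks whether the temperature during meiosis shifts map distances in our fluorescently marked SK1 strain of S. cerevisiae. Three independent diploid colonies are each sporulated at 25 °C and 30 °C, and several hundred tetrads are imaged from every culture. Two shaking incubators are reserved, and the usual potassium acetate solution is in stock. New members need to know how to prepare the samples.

1. Compare the temperatures with the strain's range. Near the hot limit, around 37 °C for SK1, liquid cultures can almost fail and acetate plates are preferable. SK1 sporulates readily at both 25 °C and 30 °C, so use the ordinary flasks.
2. Pregrow and wash all cultures identically, then shake them in acetate with ample headspace, because sporulation needs oxygen.
3. Count at least 200 cells twice to confirm that there are enough tetrads.
4. Image as usual, checking 2:2 marker segregation so that lost fluorescence is not scored as crossing over.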